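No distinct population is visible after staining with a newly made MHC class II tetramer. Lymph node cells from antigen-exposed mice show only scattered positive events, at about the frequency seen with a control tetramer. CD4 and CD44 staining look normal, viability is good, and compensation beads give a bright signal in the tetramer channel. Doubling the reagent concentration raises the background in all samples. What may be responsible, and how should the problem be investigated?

My best bet is that the specific cells are too rare or too dimly stained to see directly, which is common with class II tetramers. The other main possibilities are poor priming against this epitope and a faulty reagent, with the peptide poorly loaded or bound in the wrong register. Bright beads only show that the fluorochrome and detector work, and more tetramer has already proved unhelpful.

Confirm that the allele matches your mice, then return to the original concentration, typically 10 to 20 nM. Spin the tetramer at over 10,000 g for five minutes to remove aggregates. Pool spleen and draining nodes 7 to 14 days after immunization, treat with 50 nM dasatinib for 30 minutes at 37°C to limit TCR internalization, and stain with Fc block for an hour at room temperature, comparing 37°C on a second aliquot. Enrich with magnetic beads against the fluorochrome, add surface antibodies on ice, and collect the whole bound fraction. Exclude dead, B220, CD11b, CD11c and F4/80 positive cells. Real binders should be CD44 high and scarce among CD8 cells, in naive mice and with the control tetramer. Staining with the same tetramer in two colors makes small numbers much more convincing.

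In parallel, restimulate some cells with the peptide and measure CD154 or cytokines, keeping dasatinib out because it blocks activation. If there is no response, suspect the priming or epitope choice, although recall can also miss rare cells, and immunize a few mice with peptide in CFA as a positive control. A specific T cell line, hybridoma or TCR transgenic is quicker if you have one.

If known responders stain, the reagent works and your cells are rare, of low affinity or were never primed. For an epitope that is only predicted, check natural processing by recalling the peptide-primed cells with the whole protein or killed organism, alongside cells from adjuvant-only mice. If known responders do not stain, ask the supplier to check peptide loading, biotinylation and the streptavidin ratio, and consider a tethered peptide with a fixed register. For low affinity cells, try a dextramer or fall back on peptide-induced activation markers.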